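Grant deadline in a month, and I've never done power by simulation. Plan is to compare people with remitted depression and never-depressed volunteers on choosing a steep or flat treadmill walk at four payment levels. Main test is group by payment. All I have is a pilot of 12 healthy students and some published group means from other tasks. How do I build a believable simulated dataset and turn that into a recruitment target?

Simulate from the mixed logistic model you'll analyse, with group, payment, their interaction, and random intercepts and payment slopes. Fit it to your pilot for starting values, using the published means only as a plausibility check.

Set the interaction to the smallest effect worth finding, such as steep choices rising 30 points across payments in the remitted group versus 40 in controls. Plot some simulated participants to check that they look real.

In R, using lme4 or simr, generate and fit 1,000 datasets at each of 40, 80, 120 and 160 per group, counting significant interactions. Confirm that a zero effect gives about 5%.

Students probably understate variability, so repeat with random effect standard deviations 1.5 times larger. Take the size giving at least 80% power there, and add 15% for losses.

Also check power with a quarter of patients always choosing steep, analysed with and without them, since they flatten the payment slope. Your groups may show no such imbalance, so plan to count them in each.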